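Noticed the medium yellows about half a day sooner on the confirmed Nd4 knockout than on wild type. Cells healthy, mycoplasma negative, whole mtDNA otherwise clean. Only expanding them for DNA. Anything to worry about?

No, that's expected. Losing Nd4 disables complex I, so the cells rely more on glycolysis and release more lactate, which yellows the medium sooner.

Just feed a little earlier or add more volume, and use high-glucose medium with 1 mM pyruvate and 50 µg/ml uridine if that's already your recipe for these cells. Harvest for DNA as planned.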